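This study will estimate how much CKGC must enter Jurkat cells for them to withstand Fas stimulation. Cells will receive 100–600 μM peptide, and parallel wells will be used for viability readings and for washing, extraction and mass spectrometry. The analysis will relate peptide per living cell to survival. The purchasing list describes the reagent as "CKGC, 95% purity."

The purchasing entry says nothing about the termini, so the product would probably be uncapped. Severe cell damage has been attributed to that form. Leaky cells can admit peptide and lose it during washing, which would distort uptake as well as survival. Dividing by the live-cell count would not repair this.

The entry will be amended to N-acetylated, C-amidated CKGC, which prevents Fas-triggered apoptosis in one human T-cell line, at least, after dithiothreitol (DTT) pretreatment. Both ends will be verified on the certificate, and the instrument method will use the capped mass. Peptide and a capped serine control will spend 30 minutes with DTT in water at 37°C.

An uncapped lot will be eligible only after testing alone at 10–600 μM under study conditions. ATP and dead-cell staining must indicate approximately 90% or more of the viability in pH- and DTT-matched vehicle at each analysed dose. A failing lot will be replaced by fresh capped material, screened identically.

The primary uptake–survival fit will use the certified capped lot only.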